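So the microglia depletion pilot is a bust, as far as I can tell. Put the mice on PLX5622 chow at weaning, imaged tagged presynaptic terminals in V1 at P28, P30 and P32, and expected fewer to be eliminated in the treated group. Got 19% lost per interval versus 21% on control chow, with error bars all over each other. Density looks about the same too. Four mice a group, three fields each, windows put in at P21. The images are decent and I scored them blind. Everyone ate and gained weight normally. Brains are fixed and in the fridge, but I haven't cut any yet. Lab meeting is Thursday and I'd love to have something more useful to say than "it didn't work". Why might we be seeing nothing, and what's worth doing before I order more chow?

I'd call it inconclusive: depletion is unconfirmed, and four mice per group only reveals large effects. Before Thursday:

- Stain V1 from both groups for Iba1, starting today. Expect roughly 90% fewer microglia. If depletion is poor, check chow dose (usually 1,200 ppm), age and storage.
- Plot per-mouse values and the difference's confidence interval, showing what you can exclude and sizing the next cohort.
- Recheck lost puncta. Frequent reappearance at P32 suggests detection noise is diluting any effect.
- Add GFAP and compare hemispheres, since week-old windows can cause inflammation.

If depletion worked and the interval is tight, baseline elimination here may need little microglial help, so consider an earlier age or monocular deprivation. Young terminals can also move and be scored as lost. That's uncertain at P28, so before repeating or going younger, check with stacks every 30 seconds for up to 30 minutes. Hold the chow order until you've seen the Iba1.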